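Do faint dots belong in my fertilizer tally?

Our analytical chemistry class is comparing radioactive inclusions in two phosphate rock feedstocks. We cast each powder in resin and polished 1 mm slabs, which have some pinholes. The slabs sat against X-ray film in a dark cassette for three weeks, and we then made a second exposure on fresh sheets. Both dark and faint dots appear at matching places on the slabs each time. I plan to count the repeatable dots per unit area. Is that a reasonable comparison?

Your plan is sound, and the faint dots belong in it. Align the two films, apply the same darkness criterion above local fog to both feedstocks, and count the dots present on both sheets. Divide by the exposed rock area so that differences in powder loading do not distort the comparison. For N independently scattered inclusions, the counting uncertainty is about √N.

The deciding detail is that you recorded on film. Pinholes can imitate weak sources when a slab thicker than roughly 100 µm sits in a gas detector at high voltage, apparently because charge builds up and discharges. Those false spots stay with the slab, so they have to be recognized from event times, typically as a rate that grows for hours and then settles. A cassette applies no voltage, and an empty pinhole cannot produce that signal. Random film blemishes are already handled by your duplicate exposure.

Go ahead with matched exposure and development conditions, and describe the result as inclusions detectable at the polished face, since deeper or weaker ones may leave no dot.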